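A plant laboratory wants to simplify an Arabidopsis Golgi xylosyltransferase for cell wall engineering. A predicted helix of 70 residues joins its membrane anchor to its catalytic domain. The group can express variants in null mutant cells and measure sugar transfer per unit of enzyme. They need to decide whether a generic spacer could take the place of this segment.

Measured activity reflects both sequence and geometry. The helix spans 70 × 1.5 = 105 Å, whereas 70 flexible residues can reach 70 × 3.5 = 245 Å. An equal-count swap therefore changes both, and excess length could itself cost activity. Equal reach takes 105 ÷ 3.5 = 30 residues, although coiling makes this only a rough guide. Since spacers can also be too short, build versions with about 4, 35 and 70 residues, favoring the middle one. Judge by whichever performs best, because a single full rescue shows that activity in this assay does not require the native sequence.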